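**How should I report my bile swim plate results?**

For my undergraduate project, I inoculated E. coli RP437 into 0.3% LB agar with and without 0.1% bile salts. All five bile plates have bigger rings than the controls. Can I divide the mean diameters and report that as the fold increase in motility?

That ratio could credit the bacteria for a change in the agar. Even your 0.1% bile can weaken the gel and enlarge rings. Evidence is thin, so check whether identical beads sink farther in sterile bile plates.

To equalise the gels, grow cells with and without bile, wash gently, stab immediately into bile-free plates and measure early. Matching rings could just mean the response wore off. Your strongest test is therefore filming swimming speed in broth with and without bile. Meanwhile, report wider spreading with the cause undetermined.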